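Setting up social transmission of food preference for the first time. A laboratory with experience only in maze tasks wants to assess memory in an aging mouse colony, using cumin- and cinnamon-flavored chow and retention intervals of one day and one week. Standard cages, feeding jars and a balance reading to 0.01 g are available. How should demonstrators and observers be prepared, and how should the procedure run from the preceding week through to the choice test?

I would use separate observers for each interval, about 12 per age group, with young adult, same-sex demonstrators.

1. A week ahead, handle the mice and habituate them to powdered chow in stable jars. Confirm that naive mice show no strong preference between 1% cinnamon and about 0.4% cumin by weight, adjusting if needed.
2. House demonstrators separately and remove their food for 16 to 18 hours, leaving water.
3. Give each one flavored chow for an hour, counterbalancing flavors. Require at least 0.2 g eaten.
4. Immediately allow 20 to 30 minutes with the observer, without food, and count muzzle sniffs. Use a mesh barrier if males fight.
5. Return observers to plain chow for one day or one week, fasting them overnight before testing. Shorten the fast for frail mice and monitor weight.
6. Offer each observer both flavors for one hour in a cage without bedding, balancing jar positions. Weigh the jars before and after, including spillage.

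Divide demonstrated food eaten by total intake and compare with 50%, excluding mice that ate under 0.2 g. Healthy young mice typically score around 65 to 80%.

Include an immediate-test group or a buried-food test, because poor smell in old mice can mimic forgetting. Keep flavors sealed, with separate utensils, since stray odor can spoil the preference.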